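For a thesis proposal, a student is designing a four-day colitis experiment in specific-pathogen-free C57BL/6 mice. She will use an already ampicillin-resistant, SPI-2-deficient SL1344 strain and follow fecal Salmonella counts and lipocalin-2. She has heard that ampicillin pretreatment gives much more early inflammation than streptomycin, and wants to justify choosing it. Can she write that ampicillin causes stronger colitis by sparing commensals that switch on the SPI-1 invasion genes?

That sentence claims too much, as tracing the measurements back shows.

A fecal count reflects bacterial growth in the gut. Either antibiotic opens the gut to Salmonella, so both give dense colonization on day one.

Lipocalin-2 comes from the host's inflammatory response, which need not follow growth. With a SPI-2 mutant, it is about 100-fold higher on day one after ampicillin. It follows that counts cannot certify colitis, and that the drug must be chosen for the inflammation it produces.

The gap vanishes in germ-free mice, so she can state outright that it requires the microbiota. The remaining links are weaker, and a fair wording would be: "The identity of the surviving commensals is likely to matter more than their abundance, and increased early SPI-1 expression is a likely contributor, although its trigger is unidentified."

Her design rests securely on the effect itself. She should use that wording, gavage 20 mg ampicillin once, 24 hours before infection, and measure lipocalin-2 just before infection and alongside the day-one counts.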